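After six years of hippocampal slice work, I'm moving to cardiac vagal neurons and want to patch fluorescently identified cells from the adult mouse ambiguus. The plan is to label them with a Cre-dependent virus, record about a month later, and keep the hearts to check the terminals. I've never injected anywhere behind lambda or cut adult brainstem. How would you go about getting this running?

I'd use ChAT-Cre mice and learn the injections and slicing separately first, ideally with a brainstem surgeon watching. Practice with beads, starting about 6.7 to 7.0 mm behind bregma, 1.3 mm lateral and 5.7 mm below the skull, and adjust from histology.

Dilute AAV9-CAG-FLEX-EGFP (or the Syn version) to around 1 to 2 × 10^12 vg/ml, because AAV here can cause sudden toxicity at two to three weeks despite a good recovery. Inject 50 nl at each of three sites about 300 µm apart along the right ambiguus. This dose is a starting point, so pilot each lot for the full month, watching weight and breathing daily and confirming that you can see cells in live slices and terminals in whole mounts.

ChAT-Cre also labels laryngeal and esophageal motor neurons, so add pericardial fluorescent CTB three to seven days before recording and patch double-labeled cells, mostly outside the compact formation. Retrograde AAV from the heart avoids brain surgery, but can label cardiac ganglion neurons and confuse your terminal check.

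Perfuse with cold NMDG solution, cut 250 µm coronal slices slowly, recover for about 10 minutes at 32 to 34 °C, then hold in room-temperature HEPES aCSF for an hour. Myelin obscures cells far more than in hippocampus, so start with young adults and shallow cells, using 3 to 5 MΩ pipettes. If cell survival is poor, inject younger.

Drop the heart into 4% PFA overnight straight after perfusion, keeping the atria and their fat pads, which contain the ganglia. Stain whole mounts for GFP and PGP9.5. If terminals are faint, try stained sections before raising the dose.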